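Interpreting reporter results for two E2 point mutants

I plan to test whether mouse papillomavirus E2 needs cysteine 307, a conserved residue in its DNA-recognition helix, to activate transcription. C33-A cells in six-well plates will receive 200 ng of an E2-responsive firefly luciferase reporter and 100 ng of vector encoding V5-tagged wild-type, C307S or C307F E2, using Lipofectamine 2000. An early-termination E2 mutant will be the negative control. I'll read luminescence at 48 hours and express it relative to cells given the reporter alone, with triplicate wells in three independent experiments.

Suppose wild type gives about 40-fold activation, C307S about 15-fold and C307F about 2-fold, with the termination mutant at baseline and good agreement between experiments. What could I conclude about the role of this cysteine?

Let's start with what this assay relies on. It was established with bovine and human papillomavirus E2, which fold into dimers, enter the nucleus and bind ACCN6GGT sites. Mouse E2 shares that machinery, and 40-fold activation with a silent termination mutant tells us it works here.

Comparing mutants also assumes similar amounts of protein, so could we just be seeing instability? With a roughly proportional response, we would need about threefold less C307S and twenty- to fortyfold less C307F. But this cysteine lies on the helix that faces DNA, and serine is nearly the same size. Phenylalanine is more disruptive, but obstructing DNA binding is a likelier effect than eliminating almost all the protein. A V5 blot would check this before we quote activity per molecule. Crucially, low abundance could not explain away the activity that C307S retains.

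We can conclude that cysteine 307 contributes to full activation but that its thiol is not essential, since serine supports roughly 35 to 40% of the wild-type response. Phenylalanine nearly abolishes activation, most likely because its bulk disrupts the DNA interface, although the reporter does not measure binding directly.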